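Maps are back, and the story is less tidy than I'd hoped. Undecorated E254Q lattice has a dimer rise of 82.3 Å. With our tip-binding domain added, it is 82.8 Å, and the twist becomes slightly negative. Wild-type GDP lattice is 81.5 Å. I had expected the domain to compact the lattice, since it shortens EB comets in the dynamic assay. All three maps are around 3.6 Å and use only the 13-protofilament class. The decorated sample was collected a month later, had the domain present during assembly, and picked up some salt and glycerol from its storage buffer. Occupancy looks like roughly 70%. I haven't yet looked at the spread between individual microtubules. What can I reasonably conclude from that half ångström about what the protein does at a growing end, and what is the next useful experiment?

These maps give no evidence of compaction, but don't show that the domain expands a growing end. Pure E254Q is probably only about half as expanded as the GTP cap, so a domain favouring 82.8 Å could lengthen it yet slightly compact the cap. Half an ångström is also only 0.6%, within possible pixel size error between sessions, and buffer and co-assembly are further confounds. The twist change is EB-like and immune to uniform scaling, but not to those sample differences.

Before making grids, calibrate all three maps by fitting the same tubulin monomer core while varying voxel size. Then estimate rise and twist per microtubule, treating tubes as your observations. A shift that survives rescaling and tracks occupancy is probably real.

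Next, change the lattice to about 20% E254Q with 80% E254N, a closer mimic, probably because mixing interrupts each mutant's repeated distortion. That ratio is for human α1B/βIII, so tune yours to wild-type growth speed, then check for normal nucleation and straight, mostly 13-protofilament tubes. Split one preassembled batch, add either saturating domain or an equal volume of its storage buffer, and collect both in one session, ideally alongside a matching E254Q pair. Convergence from opposite sides would suggest a preferred spacing, though the native cap's own remains uncertain. If possible, add a co-assembled sample in matched buffer. A shift after addition implicates binding, whereas one seen only after co-assembly suggests an effect on lattice formation.

Shorter comets could reflect faster hydrolysis, slower growth or competition with EB, so reanalyse your existing movies by dividing comet decay length by growth speed. A shorter decay time supports faster maturation, which either mutant lattice could hide because both barely hydrolyse GTP and resist full compaction. Dimmer comets with an unchanged decay time favour competition.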